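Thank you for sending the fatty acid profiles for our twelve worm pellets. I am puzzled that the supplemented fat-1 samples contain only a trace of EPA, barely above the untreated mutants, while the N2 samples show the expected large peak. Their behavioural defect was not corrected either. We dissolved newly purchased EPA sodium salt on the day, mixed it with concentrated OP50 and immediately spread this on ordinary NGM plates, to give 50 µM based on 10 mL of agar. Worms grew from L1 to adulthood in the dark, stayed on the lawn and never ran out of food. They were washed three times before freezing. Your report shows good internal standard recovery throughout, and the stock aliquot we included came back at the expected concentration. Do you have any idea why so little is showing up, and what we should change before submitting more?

The likeliest explanation is that little EPA reached the worms, and we would first switch to its methyl ester. The salt becomes the same species as the free acid in buffer, and free acids mixed into food just before seeding can fail where esters work, possibly because esters cross membranes better. The dose was also low, free EPA can diffuse into the agar or oxidise, and your OP50 had little chance to incorporate it. The N2, internal standard and stock results argue against an analytical or stock problem.

The ester's advantage is not certain for EPA, so we suggest the following:

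1. Mix 5 µL of 100 mM EPA methyl ester in ethanol into each plate's OP50 just before seeding, giving 50 µM over 10 mL. Include salt and ethanol-only controls.
2. In parallel, add fresh EPA sodium salt to NGM containing 0.1% Tergitol NP-40, cooled to about 55°C. Try 0, 100 and 300 µM. Seed with live OP50 and let the lawn grow for two days at room temperature in the dark, then add L1s promptly.
3. Harvest adults as before, testing behaviour on worms from the same plates.
4. Send just one pellet per condition initially, with a washed sample of each lawn.

If the lawn contains little EPA, loading or oxidation is still the problem. In that case, grow OP50 overnight in liquid with 100 to 300 µM EPA, concentrate it and supply it fresh daily. If the lawn is rich but the worms are not, move them to fresh plates a day before harvest and check that they pump normally.

The behavioural rescue remains untested until EPA in the mutants approaches N2 levels.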